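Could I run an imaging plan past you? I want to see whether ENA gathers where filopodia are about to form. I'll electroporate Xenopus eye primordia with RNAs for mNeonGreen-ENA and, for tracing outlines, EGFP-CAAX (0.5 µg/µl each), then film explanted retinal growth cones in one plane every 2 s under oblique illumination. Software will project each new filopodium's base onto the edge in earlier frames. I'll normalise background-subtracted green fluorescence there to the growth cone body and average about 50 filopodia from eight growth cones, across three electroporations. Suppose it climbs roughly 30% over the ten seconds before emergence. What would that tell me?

It would tell you that green fluorescence builds up before a filopodium emerges, but you couldn't attribute that to ENA. Both of your labels are green. EGFP emits maximally near 507 nm and mNeonGreen near 517 nm, so ordinary filters collect them together, and your measurement is ENA plus membrane marker.

That matters because the membrane itself could plausibly brighten at these sites. A small bulge, fold or ruffle puts more membrane into each pixel, and under oblique illumination a slight change in height also alters excitation. With equal amounts of RNA, the much smaller CAAX construct could well supply a large share of the signal. If it supplied half, a 60% local increase in membrane signal would give your entire 30% rise with no ENA recruitment. Normalising to the body won't remove a local effect, and averaging 50 filopodia would just measure the mixture more precisely.

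I'd replace EGFP-CAAX with a red marker such as mCherry-CAAX and acquire both channels simultaneously or in quick succession, checking bleed-through in singly labelled growth cones. Trace outlines in red, then measure both channels at the projected base and at nearby stretches of edge that produce no filopodium. If ENA rises relative to the membrane marker during those ten seconds, specifically at future bases, you have good evidence that it gathers there beforehand. If both rise in proportion, membrane build-up is enough to explain it.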